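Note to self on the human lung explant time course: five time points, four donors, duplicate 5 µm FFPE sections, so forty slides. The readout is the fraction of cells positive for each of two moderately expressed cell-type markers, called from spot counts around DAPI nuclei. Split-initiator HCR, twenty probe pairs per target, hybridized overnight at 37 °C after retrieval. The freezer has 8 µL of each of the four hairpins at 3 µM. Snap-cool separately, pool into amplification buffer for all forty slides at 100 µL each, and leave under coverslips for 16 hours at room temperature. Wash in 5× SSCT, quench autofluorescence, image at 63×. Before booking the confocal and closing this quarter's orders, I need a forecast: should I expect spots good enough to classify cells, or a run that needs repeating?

Your hairpin supply is the first thing that gives me pause. Forty slides need 4 mL, so 8 µL at 3 µM becomes 6 nM, a tenth of the usual 60 nM. But a spot's brightness reflects how many hairpins have polymerized on that transcript, which before saturation depends roughly on concentration multiplied by time. Single-molecule HCR typically uses 60 nM for 45 to 90 minutes, or 45 to 90 nM hours. Your 16 hours gives 96, so you should get about the polymer length normally used for counting.

That would fail if the hairpins ran out. Each slide gets 0.6 pmol of each, about 360 billion molecules. Assuming 100,000 positive cells, fifty transcripts each, twenty initiators per transcript and a hundred copies of each hairpin per polymer, you would consume ten billion, about 3%. Depletion looks unlikely, and coverslips in an ordinary humid chamber should prevent drying.

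Could something else pass for spots, or bury them? Lung has bright elastin, red cells and macrophage granules. Fibres and red cells are recognizable by shape, and you are quenching, but residual granules could still be counted, especially as double positives. Fragmented RNA in an old block could lower counts, although nothing you describe suggests poor blocks. Twenty probe pairs tolerate some loss, and calling a moderately expressed marker doesn't require detecting every transcript. Thin sections will clip some cells, but should do so similarly across time points.

I would expect spots good enough to classify cells, with about 75% confidence, and most of my doubt concerns the tissue. Book the confocal and run it as written, without ordering tenfold more hairpin. Take one spare section per donor through retrieval and quenching with no probes or hairpins, and use those to set the spot threshold above residual autofluorescence.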